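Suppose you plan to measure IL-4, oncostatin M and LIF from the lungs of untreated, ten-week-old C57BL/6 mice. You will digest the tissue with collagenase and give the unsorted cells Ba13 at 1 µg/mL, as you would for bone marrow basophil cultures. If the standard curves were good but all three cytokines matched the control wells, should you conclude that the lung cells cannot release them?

**Diagnosis.** Suspect the stimulus first. This dose of Ba13, which targets CD200R3, can leave all three cytokines at baseline in a responsive lung digest, even though it activates other basophil preparations. MAR-1, which targets FcεRIα, induces all three at 1 µg/mL with no need to prime or enrich the cells. Not every lab sees the same pattern, so include both antibodies when you set up.

**Procedure.**

1. Place perfused, minced lung in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I at 37°C. After 30 minutes, pass it through an 18-gauge needle, then digest for 15 minutes more.
2. Remove debris with a 70 µm filter and lyse the red cells.
3. Use flow cytometry to count basophils, mast cells and any other FcεRIα-positive cells.
4. Load a 96-well plate from a single digest, at one million cells per well in 200 µL of DMEM plus serum.
5. Treat separate wells with MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL, and Ba13 at a higher concentration. Match each with an isotype control, and leave some wells untreated.
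6. Take supernatants for ELISA after 3 hours. Do not extend to 24 hours in the hope of a clearer signal, because background grows and only IL-4 and oncostatin M stay elevated.

**Interpretation.** IL-4 above isotype shows activation. A response to MAR-1 alone means that the cells are competent and Ba13 is missing their response. If either Ba13 concentration raises your cytokines, you can use it at that concentration. When neither antibody works, look at basophil numbers, cell viability and the ELISA.

The signal belongs to the whole mixture, in which some neutrophils also express Osm RNA. Assigning it to basophils requires depleting or purifying them.

**Resolution.** Do not call the digest inactive on the strength of Ba13 alone. Make MAR-1 at 1 µg/mL, with isotype controls and a 3-hour harvest, your routine condition.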